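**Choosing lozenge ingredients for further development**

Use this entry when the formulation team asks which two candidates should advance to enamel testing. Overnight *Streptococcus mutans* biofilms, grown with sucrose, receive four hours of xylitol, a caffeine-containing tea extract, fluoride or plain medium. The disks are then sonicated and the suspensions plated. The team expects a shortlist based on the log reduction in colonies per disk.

1. Before ranking anything, sonicate spare disks from every condition for 4, 8, 12 and 16 cycles. Stress can bind cells more tightly to the matrix, so settings that disperse controls may fail.
2. In at least three microscope fields, divide the area of objects larger than pairs by total cell area. Each clump yields one colony, so a toughening ingredient could win undeservedly.
3. Give all groups the shortest routine that disperses the most resistant condition, so that counts are comparable.
4. Shortlist only after confirming similarly low aggregation and undiminished control viability, since excessive sonication also lowers counts.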